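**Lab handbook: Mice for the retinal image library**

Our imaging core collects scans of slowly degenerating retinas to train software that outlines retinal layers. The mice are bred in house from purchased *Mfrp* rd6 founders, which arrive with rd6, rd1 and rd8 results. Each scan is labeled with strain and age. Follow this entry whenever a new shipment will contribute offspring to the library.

1. Before pairing founders, Sanger sequence *Pde6b* exon 13 for rd10 (c.1678C>T). Purchased rd6 stock can carry it, and exon 7 rd1 assays miss it.
2. Breed only rd6 homozygotes free of rd1, rd8 and rd10. Homozygous rd10 eliminates the outer nuclear layer by six weeks, so those scans would misrepresent rd6.
3. Check first litters by optical coherence tomography at four and six weeks. Detachment or severe thinning in some pups suggests a mutation outside the panel.

Evidence comes from one colony, so test each shipment to learn its status.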